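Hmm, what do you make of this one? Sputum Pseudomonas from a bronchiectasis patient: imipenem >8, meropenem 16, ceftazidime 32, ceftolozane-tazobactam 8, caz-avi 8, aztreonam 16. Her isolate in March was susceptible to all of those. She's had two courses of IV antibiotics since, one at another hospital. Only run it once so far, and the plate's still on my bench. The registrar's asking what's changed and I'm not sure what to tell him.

Most likely her own strain has accumulated resistance mutations under treatment. OprD loss would explain imipenem, with AmpC overproduction and increased efflux accounting for most of the rest. Ceftolozane-tazobactam usually withstands those, so 8 raises the possibility of altered AmpC or a new strain with an acquired enzyme such as GES. A metallo-beta-lactamase is less likely, as both combinations would usually read much higher. It isn't excluded, though, because some VIM producers test susceptible to caz-avi even by microdilution, apparently needing more zinc than the broth supplies.

1. Check purity and subculture each morphotype today, since these patients often carry mixed populations. Freeze them too.
2. Run a carbapenemase lateral flow or PCR covering VIM, IMP, NDM and KPC before anyone starts caz-avi. If you find a metallo-enzyme, flag the caz-avi result as unreliable and tell the team. Most rapid panels miss GES.
3. Repeat the MICs by broth microdilution, alongside March's isolate if stored. Include tobramycin, amikacin, ciprofloxacin and colistin, and request cefiderocol and imipenem-relebactam.
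4. If ceftolozane-tazobactam stays raised, refer both isolates for sequencing to distinguish evolution from replacement.

You could tell the registrar: "This is provisionally much more resistant, probably selected by her recent antibiotics. We're checking for a transferable carbapenemase and should have repeat MICs in a day or two. Please use contact precautions, tell infection control and discuss treatment with the microbiology consultant today if she's unwell. Caz-avi is right on the breakpoint, so don't rely on it until we have both the carbapenemase result and the repeat MIC."

Ask him which drugs she received, particularly either newer combination, as both can select AmpC variants.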